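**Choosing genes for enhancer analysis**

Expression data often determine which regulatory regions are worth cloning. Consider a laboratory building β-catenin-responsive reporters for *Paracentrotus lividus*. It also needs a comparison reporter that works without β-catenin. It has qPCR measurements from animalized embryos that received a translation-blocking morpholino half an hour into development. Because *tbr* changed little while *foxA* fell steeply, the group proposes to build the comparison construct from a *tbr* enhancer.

This choice would base the supposedly independent reporter on a dependent gene. Skeletogenic genes, including *tbr*, need β-catenin, but the protein translated in approximately the first 20 minutes after fertilization is enough to activate them. A morpholino delivered afterward leaves that supply in place. It still deprives the endoderm, which needs about eight hours of production for activation, so the knockdown looks complete.

Candidates should therefore be qualified before any cloning. Divide one spawning into controls, eggs injected before fertilization, and zygotes injected at the original time. Measure the candidates, with *foxA* and *gcm*, at late blastula and mesenchyme blastula. Accept a gene only if its expression survives the block imposed before fertilization. Expect *tbr* to fail this test. Examine surviving candidates by in situ hybridization as well, since near-normal abundance can accompany an abnormal distribution of cells.

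The production times are approximate, resting on little replication and a twofold threshold. They were defined by light-triggered morpholino release, and the sibling comparison checks whether direct injection behaves likewise.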